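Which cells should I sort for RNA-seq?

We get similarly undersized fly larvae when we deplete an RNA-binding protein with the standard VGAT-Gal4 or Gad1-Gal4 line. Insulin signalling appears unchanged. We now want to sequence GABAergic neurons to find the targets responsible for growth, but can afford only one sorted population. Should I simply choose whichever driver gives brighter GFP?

Locate the effect before sorting, or you may sequence the wrong neurons. These drivers mark different, only partly GABA-positive populations, and only VGAT-Gal4 includes the insulin-producing cells (IPCs), which may alter growth despite normal insulin readouts. Try knockdown with Ilp2-Gal4, then repeat the VGAT-Gal4 knockdown with Ilp2-LexA and LexAop-Gal80, confirming that IPCs regain your protein. Compare weights with matched controls of each sex. If size recovers, treat IPCs and Gad1-Gal4 cells as separate candidate sites and sequence one. Label the dataset by its driver, since a GABAergic origin remains unproven.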